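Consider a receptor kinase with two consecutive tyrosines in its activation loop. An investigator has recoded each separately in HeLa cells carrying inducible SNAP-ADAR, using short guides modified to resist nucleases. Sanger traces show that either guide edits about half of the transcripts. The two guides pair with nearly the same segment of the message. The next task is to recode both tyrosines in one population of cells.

The usual response is to stagger the guides or design one that covers both codons, on the assumption that the first guide to bind shuts out the second. This confuses chemical stability with lasting occupancy. Short SNAP-ADAR guides appear to bind briefly and depart, leaving an edited transcript that another guide can visit. The first experiment should therefore be a co-transfection of the existing guides.

Induce the editor 24 hours beforehand and keep it induced. Prepare a single mix containing each guide at its validated dose, for example 2 pmol each in 150 µL, or about 13 nM each. Reverse-transfect 50,000 cells per well in a 96-well plate. Extra guide may not help, since guides attach covalently to a shared enzyme pool and can exhaust it.

For protein measurements, deliver both guides again at 48 hours and stimulate at about 72 hours. This sustains editing while the old receptor is replaced. The schedule is borrowed from single-guide work and may need adjustment.

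As controls, pair each guide with a non-overlapping, enzyme-recruiting guide at the same total dose. Add complementary DNA to capture residual guides before reverse transcription, and calculate each yield from Sanger peak heights as G/(A+G). Reduced editing with every partner suggests limiting enzyme or delivery and calls for titration. Only a reduction peculiar to the overlapping pair makes staggering or redesign worthwhile.

Yields p and q imply a doubly edited fraction between max(0, p+q−1) and min(p, q), equal to pq under independence. Measuring it requires sequencing individual amplicons.

Brief binding is an inference from limited evidence, so run the controls for each new pair. Co-transfection has not been shown to outperform the alternatives, and the reasoning may fail for long encoded guides, much tighter-binding chemistries or recruitment of endogenous ADAR.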